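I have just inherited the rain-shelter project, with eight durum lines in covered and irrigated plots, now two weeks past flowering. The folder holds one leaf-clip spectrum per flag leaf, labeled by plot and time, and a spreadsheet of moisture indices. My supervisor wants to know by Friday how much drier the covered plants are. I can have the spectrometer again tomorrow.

Nothing in those labels tells me which surface was scanned. The two look alike, but in wheat flag leaves the bottom reflects more around 860 nm and less around 1600 nm, so it scores wetter on (R860 − R1600)/(R860 + R1600). If my predecessor changed grip between plots, part of my drought effect could be handling.

Could the bottom really be wetter? At 1400 and 1900 nm, where water absorbs strongly, it is the top that reflects less. Absorption at 1600 nm is only moderate, which leaves room for anatomy and dry matter to interfere. Anyway, each leaf has one bulk water content, so a repeatable disagreement is bias for my purposes.

Here is my plan for tomorrow.

1. I will scan the top and bottom of the same leaves in every plot and store them separately.
2. I will graph bottom minus top against wavelength, then use each index's bands to predict its bias.
3. I will fit each index against surface, treatment and their interaction, allowing for line and for leaves nested within plots. The near-infrared gap may fade under drought, so I cannot simply subtract one offset.
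4. I will fit the PROSPECT leaf model to each spectrum to obtain equivalent water thickness. I expect it to follow treatment without a detectable surface effect. If it does, I can refit the old spectra too.
5. I will report 1600 nm indices from the top only, which should also agree better with any later canopy readings. I won't count on 970 nm indices for single leaves.
6. I will weigh a subset fresh, measure their areas, dry them to constant mass and calculate (fresh mass − dry mass)/area.

That last check matters because the anatomical explanation is inferred, and agreement between surfaces does not prove accuracy. Friday's answer will be the treatment difference in water thickness, provided it passes these checks.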